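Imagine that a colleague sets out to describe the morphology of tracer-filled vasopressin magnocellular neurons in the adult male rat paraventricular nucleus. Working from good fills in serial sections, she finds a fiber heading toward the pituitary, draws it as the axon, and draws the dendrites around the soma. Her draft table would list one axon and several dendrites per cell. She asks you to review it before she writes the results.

The axon column reflects her procedure, which could never have returned a number above one. Well-filled neurons of this type have around two to four axon-like processes leaving the soma or proximal dendrites. Half or more of those origins could be sitting in her dendrite column.

She should revisit every supposed dendrite at 100× and pursue it from section to section. A second fiber that sweeps past the fornix and bends ventromedially toward the pituitary is another main axon. A branch off a main axon is a collateral. A separately arising fiber qualifies as axon-like through long travel at even thickness, extensive thin pearl-like branching, or vesicular glutamate transporter 2 content, although these features stop short of proving it an axon. Other short fibers with fine beads belong in an ambiguous column.

Two or more qualifying origins, traced without breaks, justify "multiple axon-like processes." One warrants "one detected," while none, or interrupted tracing, leaves the number unresolved. She should rebuild the table with fill extent, origins and branch points for each class, giving totals with and without the ambiguous column.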